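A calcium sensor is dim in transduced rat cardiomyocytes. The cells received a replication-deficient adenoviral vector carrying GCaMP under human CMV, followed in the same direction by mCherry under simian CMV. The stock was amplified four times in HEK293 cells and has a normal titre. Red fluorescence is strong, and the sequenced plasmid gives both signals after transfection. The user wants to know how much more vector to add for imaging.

The usual response is to raise the dose, but that assumes the particles still carry the sensor. Human and simian CMV promoters can recombine at only about 61% identity, removing the gene between them from most genomes within a few passages. Such virus still grows and makes mCherry.

Digest DNA from the purified stock beside the plasmid, with enzymes that release GCaMP on its own fragment. Look for that band fading relative to the backbone, and for a new band consistent with one hybrid promoter joined to mCherry. Then measure both DNAs by digital PCR and divide the viral GCaMP/backbone ratio by the plasmid ratio. The intact fraction can be no higher than this value.

If the loss is substantial, rebuild with human CMV and an unrelated promoter such as EF1α, using different polyadenylation signals. Mixing two single-gene vectors also works if you need only some cells to have both colours. Evidence on these promoter pairings is limited, so confirm the diagnosis before recloning and digest the replacement stock too.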